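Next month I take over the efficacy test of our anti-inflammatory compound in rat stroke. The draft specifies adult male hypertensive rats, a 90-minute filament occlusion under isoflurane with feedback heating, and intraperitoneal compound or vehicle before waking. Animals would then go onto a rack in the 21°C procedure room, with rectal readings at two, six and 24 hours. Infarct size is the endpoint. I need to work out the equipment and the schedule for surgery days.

The weak spot is the move from pad to rack. Rats kept warm during isoflurane surgery can still fall 2–3°C within about an hour of waking at this room temperature, even on vehicle. Anesthesia probably leaves their temperature regulation impaired, though the surgery or injection may contribute. Cooling protects the brain, so it could muddy my infarct results, and the draft's first reading could miss the low point entirely.

The dip is known in this kind of rat after abdominal surgery without stroke. Whether stroke changes it hasn't been established, so I won't bank on fever to make up the loss. My schedule will be as follows.

1. I'll keep feedback heating during the operation.
2. On waking, each rat will go into its own cage, half over a 37°C mat, for six hours. That keeps it warmer than the bare rack would and lets it move off the heat. Mat space and cages will limit how many I can do in a day.
3. Before the main run, I'll check four to six rats, including stroke animals and some given the compound. I'll measure core temperature at waking and at 20, 45, 60, 90 and 120 minutes, and record the air temperature beside the cages.
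4. If any rat goes below about 36°C, I'll adjust the warming and repeat. Above about 38.5°C, I'll reduce the heat and look for fever.
5. In the main run, I'll also measure from waking. Implanted loggers reading every five minutes for 24 hours would work, at the cost of implant surgery. Once the rats are warmed, the later rectal checks are reasonable for group averages.
6. I'll inspect absolute temperatures as well as group differences, because two matching curves could both be hypothermic.

I'll repeat the check for any new drug, strain or room. For now, I'll order the mats and hold off on the efficacy run until the pilot temperatures are in range.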